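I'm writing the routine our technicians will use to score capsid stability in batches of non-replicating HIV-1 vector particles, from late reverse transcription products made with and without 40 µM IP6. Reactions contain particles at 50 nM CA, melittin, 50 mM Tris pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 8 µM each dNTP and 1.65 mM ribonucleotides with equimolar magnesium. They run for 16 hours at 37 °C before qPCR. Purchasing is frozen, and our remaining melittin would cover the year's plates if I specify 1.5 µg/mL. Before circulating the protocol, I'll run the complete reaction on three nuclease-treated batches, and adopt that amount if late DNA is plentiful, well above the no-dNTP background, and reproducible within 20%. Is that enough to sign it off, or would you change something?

Plentiful late DNA would settle several worries. Ribonucleotides bind much of your magnesium, but a good yield would show that enough remains for synthesis. Nuclease treatment and the no-dNTP background deal with plasmid carryover. Albumin might bind some melittin, yet dNTP-dependent synthesis would suggest that nucleotides reach at least a useful fraction of the cores.

Your technicians, though, will score the difference between reactions with and without IP6, and your trial includes only the first. You would be taking it on trust that the signal falls when IP6 is omitted. Particles package their own IP6, and a lightly permeabilised envelope might admit dNTPs while still retaining enough IP6, or confining the core enough, to protect the capsid. The ribonucleotides may lend some stability too. You could then get abundant, reproducible DNA in both arms and score every batch as stable. I can't tell whether that happens at 1.5 µg/mL, but your acceptance criteria would pass either way.

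Omitting IP6 would reveal whether you have a usable range. Adding a higher melittin dose would show whether a small range comes from the economy you are making, and it would consume only a few wells' worth of stock.

So I'm confident the trial needs widening before you sign. Run the same three batches with and without 40 µM IP6, both at 1.5 µg/mL and at a clearly higher dose, say 12.5 µg/mL as an assumed reference, keeping the no-dNTP controls. Adopt 1.5 µg/mL if omitting IP6 causes a large, reproducible drop comparable to that at the higher dose. If only the higher dose gives that drop, specify it and run fewer or smaller reactions. If neither does, hold the protocol, because it has not yet been shown to report capsid stability.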